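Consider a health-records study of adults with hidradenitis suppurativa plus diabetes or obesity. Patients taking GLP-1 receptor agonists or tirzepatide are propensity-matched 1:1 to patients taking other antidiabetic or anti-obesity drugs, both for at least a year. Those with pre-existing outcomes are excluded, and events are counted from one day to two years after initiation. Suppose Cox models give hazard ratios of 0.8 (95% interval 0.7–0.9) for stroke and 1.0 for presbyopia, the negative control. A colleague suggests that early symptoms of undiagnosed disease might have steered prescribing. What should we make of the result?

The colleague is describing protopathic bias, which matters most when a disease has a long symptomatic lead-in that affects prescribing. Weight loss from an undiagnosed cancer, for example, could discourage a doctor from choosing a GLP-1 agonist. To explain this result, warning signs of stroke would have to steer patients towards the comparator drugs often enough to supply about a fifth of that group's strokes.

Stroke is a poor fit. It usually arrives abruptly, and when a transient ischaemic attack precedes it, the excess risk is greatest over days to weeks. The first month is only about 4% of follow-up, so comparator strokes would need to run at roughly seven times their usual rate that month to create the whole difference. Both groups were also starting treatment for the same conditions and were well enough to continue for a year. Moreover, a doctor who suspected vascular disease would tend to favour a GLP-1 agonist, pushing the hazard ratio upwards.

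The null result for presbyopia offers some reassurance that the groups have similar opportunities for routine diagnosis, although it does not test for stroke warning symptoms.

Early symptoms are therefore an unlikely explanation, and the result can be read as it stands. Use of these drugs is associated with about a 20% lower hazard of stroke over two years, with an interval of 10% to 30%, among patients who stay on treatment.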